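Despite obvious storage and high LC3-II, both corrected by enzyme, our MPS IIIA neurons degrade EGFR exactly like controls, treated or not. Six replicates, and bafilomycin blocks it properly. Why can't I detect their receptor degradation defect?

Most likely there is no EGFR degradation defect to detect, but another receptor could still be affected. Six replicates and a working bafilomycin control make this a credible negative for EGFR alone. Sulfamidase loss blocks heparan sulfate breakdown, but need not disable the proteases that digest EGFR. Receptors reach lysosomes by different routes, so neurons with storage can clear EGFR yet fail to clear a lipid raft receptor such as the coxsackievirus and adenovirus receptor (CAR).

Whether that happens in MPS IIIA is uncertain, so chase CAR in control, untreated and enzyme-treated neurons. Bind canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, switch to ligand-free medium at 37°C, and blot at 0, 30 and 120 minutes, adjusting until controls show clear loss. If only CAR persists, the defect is cargo-selective.

You could also be sampling EGFR too late. If you lack early points, run one chase at 0, 15, 30, 60, 120 and 240 minutes with cycloheximide and compare half-lives. If those match, report preserved EGFR degradation with the confidence interval.

High LC3-II can reflect increased autophagosome formation or impaired fusion. Compare the same three groups with and without 100 nM bafilomycin for two to four hours, blotting for LC3-II and p62. A smaller LC3-II increase in patient cells suggests impaired clearance, whereas a larger one suggests increased formation. An mCherry-GFP-LC3 reporter can settle an ambiguous blot and reveal problems confined to neurites.

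For measuring treatment response, you already have two good readouts in storage and LC3-II.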